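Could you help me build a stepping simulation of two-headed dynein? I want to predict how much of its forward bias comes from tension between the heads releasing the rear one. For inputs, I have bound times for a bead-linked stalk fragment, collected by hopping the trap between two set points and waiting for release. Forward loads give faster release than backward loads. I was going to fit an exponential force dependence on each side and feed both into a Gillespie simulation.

Validate the release rates first, because your predicted bias will come straight from their difference. Trap hops can make a stalk fragment release faster forward even when gradual pulling reveals no preference. The sudden loading may be responsible, although that is unproven.

1. Remeasure the same batch with a motionless trap and a sweeping stage. For a weak binder, use 0.025 pN/nm and 225 nm/s. Reject attachments formed before the bead has recentered.
2. Convert ruptures in each direction to rates with k(F) = r(F)p(F)/S(F). Here r is the force slope over the last 200 ms, p is the normalized rupture-force density, and S is the share of bonds reaching F.
3. Include the complete nucleotide-free motor domain, which should hold more strongly backward. Verify your fragment's stalk registry too, since a fusion may need its helices cross-linked to represent strong binding.
4. Superimpose hop and ramp rates by direction, with bootstrap intervals. If they coincide, use either set.
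5. If they diverge, base the model on ramp rates and carry their uncertainty through. Run the hop rates as a separate sudden-loading scenario, and state that any bias unique to it depends on loading history.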